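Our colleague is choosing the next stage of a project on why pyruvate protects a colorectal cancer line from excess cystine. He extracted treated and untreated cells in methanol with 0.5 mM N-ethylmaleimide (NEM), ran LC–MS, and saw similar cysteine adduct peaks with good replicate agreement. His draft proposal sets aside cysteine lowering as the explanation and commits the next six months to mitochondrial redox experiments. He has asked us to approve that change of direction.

Keep the cysteine explanation open until he has measured the surrogates 1DC and 3GC in extracts made without NEM. His present peaks would look alike even if pyruvate had tied up much of the free pool. The product of that binding, 2MTDC, gives its cysteine back as NEM consumes the unbound thiol. By contrast, 1DC and 3GC arise irreversibly from cysteine and triose phosphates inside the cell.

For the repeat, he should grow matched six-well cultures for volume determination and two extractions. One uses 80% methanol alone. The other adds 0.5 mM NEM and 2 mM ammonium formate, pH 7, and remains a valid measure of total available cysteine. He can make standards from 2.5 mM labelled cysteine and 1 mM dihydroxyacetone phosphate or glyceraldehyde-3-phosphate, reacted separately for an hour at 37°C and stopped with ten volumes of the NEM solution.

He should wash twice on ice with chilled saline, harvest in 500 µL, spin at 17,000 × g for five minutes at 4°C, and vacuum-dry 350 µL. Each residue gets 40 µL of 80% methanol per µL of cells, followed by vortexing and another spin. Every sample receives the same spike, apart from a portion saved for 2MTDC, which must escape the standards' NEM.

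The HILIC run should cover 192.0336 for the conjugates and 190.0180 for 2MTDC in negative mode, plus 247.0747 for Cys–NEM in positive mode. Retention and fragment matching will exclude carboxyethylcysteine. He should then compare standard-normalised areas with untreated controls.

Reduced conjugates alongside increased 2MTDC and preserved Cys–NEM would support sequestration, provided triose phosphates and export into the medium are unchanged. That would justify pursuing cysteine, though it would not prove the cause of protection. These slow, relative markers are only lightly validated, so neither outcome should redirect the project until they rise with 50–800 µM cystine and fall with 0.5 µM erastin in his line.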